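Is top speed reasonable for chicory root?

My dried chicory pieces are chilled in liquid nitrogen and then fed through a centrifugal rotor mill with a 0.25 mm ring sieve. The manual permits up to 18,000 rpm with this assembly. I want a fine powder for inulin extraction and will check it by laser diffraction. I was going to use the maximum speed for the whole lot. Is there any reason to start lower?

Go ahead at 18,000 rpm. There is a reason to try intermediate settings in some cryogenic mills, namely those where a reversing magnetic field throws an impactor back and forth inside a vial. Their fastest rate can give coarser powder that longer grinding does not repair, possibly because the impactor cannot complete its travel.

Your root goes through a rotor, which turns continuously and has no stroke to cut short. Higher speed generally means harder impacts and finer powder, while the sieve largely controls the coarse end. Sharing a coolant with a magnetic mill does not make its settings relevant to yours.

Chill the pieces thoroughly and feed them slowly enough that the motor holds its speed and the sieve stays clear. Follow the manufacturer's instructions for nitrogen handling and ventilation. Let the powder warm in a desiccator so that it stays dry, then measure the median and 90th-percentile diameters of the first portion. If they suit your extraction, process the rest. If they are too large, fit a finer sieve.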